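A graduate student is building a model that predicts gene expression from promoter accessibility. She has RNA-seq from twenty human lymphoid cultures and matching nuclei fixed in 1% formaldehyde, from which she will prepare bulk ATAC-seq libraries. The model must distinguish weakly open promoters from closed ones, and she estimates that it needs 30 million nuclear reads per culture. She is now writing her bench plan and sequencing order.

Question 1. The customary 37 °C tagmentation would leave her weak promoters harder to tell from background. What should she change, and why?

Answer. She should incubate for 30 minutes at 55 °C. Heat reduces transcription start site (TSS) enrichment in native chromatin, but increases it by around 50% in fixed chromatin, giving her model clearer inputs. The slight loss at enhancers matters little for her purpose.

Question 2. How does this affect her order?

Answer. Fixed libraries are rich in mitochondrial DNA, especially after the warmer reaction. Minimum depth equals the required nuclear reads divided by one minus the mitochondrial fraction. If that fraction is 0.5, she needs at least 60 million reads per culture.

Question 3. Support for this choice comes from a narrow range of material. How can she verify it?

Answer. She can try both temperatures on one culture and calculate TSS enrichment, which is maximum aggregate coverage near TSSs over coverage 2 kb away. She should also record mitochondrial content and the fraction of nuclear reads in pooled peaks. That last measure hardly responds to temperature, so alone it would conceal the improvement.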